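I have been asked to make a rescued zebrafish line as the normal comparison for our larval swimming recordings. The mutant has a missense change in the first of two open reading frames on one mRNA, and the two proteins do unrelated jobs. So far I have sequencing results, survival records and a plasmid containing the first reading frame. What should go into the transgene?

Proteins made from one message can both be depleted by one mutation, however unrelated their jobs. My existing plasmid might therefore give living fish that swim poorly, so I will include both reading frames intact, as naturally arranged. The precedent is a single fly allele, so I need to check it here. I will run replicated blots for the second protein in wild-type, mutant and rescued larvae, dividing each signal by its loading control and then by the wild-type ratio. Swimming must also match wild-type siblings before I call the line normal.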